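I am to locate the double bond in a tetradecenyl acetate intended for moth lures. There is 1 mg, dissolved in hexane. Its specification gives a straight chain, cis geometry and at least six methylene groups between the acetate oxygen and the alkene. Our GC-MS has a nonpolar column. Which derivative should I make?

Dimethyl disulfide with iodine is the obvious choice, though I would be exposing two functional groups while hoping to change only one. When a reagent finds a second target, the spectrum describes molecules that I never meant to make.

Unsaturated acetates can do this. An allylic one mostly trades acetate for SMe and keeps a double bond, leaving two isomeric thioethers even after four days. The corresponding alcohol adds normally, but ends up mostly as thioethers after acid hydrolysis.

That exchange requires oxygen on the carbon next to the alkene, probably so that an allylic cation can form. Mine is six or more methylenes away, so this is an ordinary isolated double bond.

I will run the usual overnight reaction, remove iodine with thiosulfate and inject. The adduct should lie 94 mass units above the starting acetate, and cleavage between its sulfur-bearing carbons will give me the position.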